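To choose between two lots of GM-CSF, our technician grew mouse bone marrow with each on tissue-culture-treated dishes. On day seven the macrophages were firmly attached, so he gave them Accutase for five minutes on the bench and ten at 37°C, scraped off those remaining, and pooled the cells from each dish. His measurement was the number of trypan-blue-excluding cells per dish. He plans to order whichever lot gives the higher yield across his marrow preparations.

His procedure is suitable. Warming Accutase becomes a problem when surface staining intensity is the result, because it can reduce the CD11b signal on these macrophages. That kind of experiment calls for ten minutes at room temperature followed by gentle scraping. Here the result is a live-cell count, and a cell that has lost some CD11b still counts as one cell. Warm digestion is reasonable for viable recovery, and he also collected the cells that stayed attached. He should compare the lots within each marrow preparation and choose as planned.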